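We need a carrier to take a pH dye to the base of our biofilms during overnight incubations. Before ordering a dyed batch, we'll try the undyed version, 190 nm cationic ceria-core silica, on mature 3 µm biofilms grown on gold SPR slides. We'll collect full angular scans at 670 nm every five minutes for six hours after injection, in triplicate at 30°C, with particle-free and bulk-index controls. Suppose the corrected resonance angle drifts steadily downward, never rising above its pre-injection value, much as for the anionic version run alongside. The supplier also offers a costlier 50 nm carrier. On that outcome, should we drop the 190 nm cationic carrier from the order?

We want to know whether particles reach the base, but the resonance angle reports the net refractive index within roughly 200 nm of the gold. That depth suits us, since particles sitting on a 3 µm biofilm are well outside the field. Size shouldn't hide those that arrive, either. A 190 nm sphere on the gold occupies the sensed layer, and both silica and ceria have higher indices than wet biofilm. Even one percent coverage should add several hundredths of a degree.

Could the drift just be temperature, the injected suspension or ordinary ageing of the film? Our bulk-index and particle-free controls should remove most of that. Six hours is also shorter than overnight, so we could miss late arrivals, but slow entry wouldn't make the angle fall. Particles that simply stayed outside and did nothing would give us a flat corrected trace.

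What we can't dismiss is that the biofilm contributes to the same number. A fall suggests that exposure to particles makes the basal layer swell, loosen or lift, replacing cells and matrix with medium. If that layer is about 0.02 index units above the medium, it accounts for roughly two degrees, and losing a twentieth of it would cancel one or two percent particle coverage. That is about one particle every two square micrometres, potentially plenty for reading pH. Gradual arrival alongside gradual loss need never lift the trace above baseline. The anionic version doesn't settle this, because we have no independent evidence that it stays out, and both might enter and loosen the film.

So we shouldn't drop the 190 nm cationic carrier on that outcome. We can be fairly sure the trace wouldn't establish exclusion, though masked arrival is only a possibility. We'll order the smallest dyed quantity and take confocal stacks after an overnight incubation, checking whether dye reaches the bottom micrometre of a film that is still attached, before paying for the 50 nm carrier.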